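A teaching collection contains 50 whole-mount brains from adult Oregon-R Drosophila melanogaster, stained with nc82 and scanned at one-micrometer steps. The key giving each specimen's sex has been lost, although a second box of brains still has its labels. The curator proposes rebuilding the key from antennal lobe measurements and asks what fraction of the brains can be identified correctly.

An estimate near 85%, based on glomeruli, would undersell these images. Male development enlarges certain protocerebral regions by about 40%, with a spread near 6 percentage points. Assuming equal, normal spreads, separation d is roughly six, so ideal accuracy, the normal cumulative probability Φ(d/2), exceeds 99%.

Therefore, first inspect raw slices for an enlarged ring around the peduncle, arch above the central complex, lateral junction joining them, and pars intercerebralis region. Learn on some labeled brains and test blind on the others, since evidence for visual scoring comes from one laboratory.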